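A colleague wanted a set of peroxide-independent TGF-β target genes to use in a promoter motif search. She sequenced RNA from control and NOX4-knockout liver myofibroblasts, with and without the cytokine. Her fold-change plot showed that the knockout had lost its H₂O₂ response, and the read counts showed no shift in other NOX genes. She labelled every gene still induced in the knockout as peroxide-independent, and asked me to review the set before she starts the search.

The set may be full of peroxide-dependent genes. Fold changes conceal a raised baseline, and NOX1 can keep H₂O₂ high in such knockouts, its expression steady while p22phox rises. She should first compare H₂O₂ per mg protein per hour across all four conditions, then measure p22phox and the other partner subunits. If output remains high, she should transiently silence NOX1 in the knockout, confirm that H₂O₂ falls, and keep only genes still induced. Not every lab sees this compensation, so her own rates must settle it before the search.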